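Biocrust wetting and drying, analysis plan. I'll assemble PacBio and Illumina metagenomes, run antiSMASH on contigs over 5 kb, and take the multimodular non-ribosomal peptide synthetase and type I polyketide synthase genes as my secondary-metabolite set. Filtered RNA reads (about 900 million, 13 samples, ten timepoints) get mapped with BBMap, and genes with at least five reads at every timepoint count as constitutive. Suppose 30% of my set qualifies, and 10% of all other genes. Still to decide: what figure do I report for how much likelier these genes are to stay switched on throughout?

Dividing 30% by 10% gives three, but consider what a gene must do to be counted. Its transcript is fragmented and sequenced, so at equal transcript abundance its read count scales roughly with length. Multimodular synthetase and synthase genes commonly run from 5 to 15 kb or more, against about 1 kb for a typical bacterial gene. A 10 kb gene averaging ten reads will usually clear your threshold, while an equally expressed 1 kb gene averaging one will almost never do so. Requiring a pass at all ten timepoints makes the shallowest or driest sample decisive.

Could depth rescue this? You have about 70 million reads per sample, but they are spread over a whole soil community, and 90% of the background genes fail, so the cutoff is clearly biting. Length would only need to lift another fifth of your set over the line to produce the entire difference. A roughly five- to tenfold counting advantage could easily do that.

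Assembly adds a second filter. Long, intact genes on contigs over 5 kb come preferentially from abundant organisms, which also supply more RNA. If the background includes shorter contigs, it contains more genes from rare organisms that fail regardless of their regulation. Ambiguous mapping between repeated modules could move counts either way, but cannot be assumed to cancel these advantages.

I wouldn't report threefold as a greater tendency to stay switched on, and these percentages can't supply a corrected figure. They show only that your genes were three times as often detected throughout. Compare them with background genes matched for length and source genome or DNA coverage, or thin each gene's reads to a common effective length and reapply the threshold within coverage groups. Report that adjusted ratio. I expect it to fall well below three, and it could reach one or reverse.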